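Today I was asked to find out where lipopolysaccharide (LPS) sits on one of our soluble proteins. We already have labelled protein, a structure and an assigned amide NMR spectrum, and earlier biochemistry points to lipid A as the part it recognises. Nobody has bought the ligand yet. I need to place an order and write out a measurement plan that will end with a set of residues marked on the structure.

My instinct is to buy the smallest LPS that contains lipid A, which means a rough form. But the protein responds only to material it can reach, and rough LPS is so poorly soluble that I might mistake a binder for a nonbinder. Detergent would not guarantee a rescue. I will order purified smooth LPS, because its water-loving O-antigen keeps it better dispersed.

With buffers matched and detergent omitted, I will work upwards from 0.1 mg/mL towards 0.8 mg/mL, going nearer 2 mg/mL only if shifts are faint and peaks stay strong.

Each spectrum needs an intensity ratio against the free protein before I add more. An entire domain can disappear by 0.2–0.5 mg/mL, presumably riding on micelles, and then I could name only the domain.

For surviving peaks, I will take √(ΔδH² + (0.14ΔδN)²) and mark values exceeding twice the standard deviation. I anticipate slight movements that never level off, so I will not report an affinity. The precedent is narrow and excludes commercial serotypes, which makes spatial clustering an essential check.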